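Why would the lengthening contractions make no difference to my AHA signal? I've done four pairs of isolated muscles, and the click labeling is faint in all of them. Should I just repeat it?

I wouldn't repeat it unchanged. Faint signal in every muscle suggests that labeling or detection is failing, so you can't yet tell whether the contractions did anything. These are the causes I'd check, likeliest first.

1. Too little AHA is being incorporated. Methionine outcompetes it heavily, and muscle keeps releasing methionine through proteolysis. Use methionine-free medium without serum, preincubate for 30 minutes, then try 1 mM AHA for one to two hours. The 50 µM often used for cells may be inadequate.
2. The click reaction is weak. Make ascorbate fresh, use a copper ligand such as THPTA, and confirm that your probe is an alkyne. Avoid EDTA, DTT, mercaptoethanol and azide, and use HEPES or phosphate rather than Tris. Precipitating existing lysates with methanol and chloroform removes interfering compounds and free AHA.
3. The muscles are unhealthy. Hypoxia and damage both suppress synthesis. Use small muscles such as mouse EDL or soleus, gas continuously with 95% oxygen and 5% CO2, and check that control muscles maintain force. Label at 30 to 37 °C, since room temperature slows translation.
4. The timing hides the response. Synthesis is suppressed during contractions and can stay low shortly afterward, so try labeling one to three hours into recovery. This could explain the missing difference, but not faint controls.
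5. The bath doesn't support an increase. In Krebs buffer, even with glucose and amino acids, passive stretch of mouse EDL can activate mTOR without detectably raising synthesis. This may not hold for contractions, but if you use Krebs, try methionine-free high-glucose DMEM.

Before using more animals, click your leftover lysate alongside lysate from AHA-labeled cultured cells, a mixture of the two, and an unlabeled sample. Faint cells point to the chemistry. Bright cells that dim in the mixture indicate interference from your lysate. If both stay bright, the problem is incorporation in the muscle.

Also blot your existing samples for p70S6K Thr389 phosphorylation, since an increase would show that the contractions triggered signaling, though not that the bath supports a rise in synthesis.

Repeat the comparison once resting muscle is clearly above a no-AHA or cycloheximide control, and plan on six to eight pairs. If AHA stays faint, switch to 1 µM puromycin for the final 30 minutes, which needs neither methionine depletion nor click chemistry.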